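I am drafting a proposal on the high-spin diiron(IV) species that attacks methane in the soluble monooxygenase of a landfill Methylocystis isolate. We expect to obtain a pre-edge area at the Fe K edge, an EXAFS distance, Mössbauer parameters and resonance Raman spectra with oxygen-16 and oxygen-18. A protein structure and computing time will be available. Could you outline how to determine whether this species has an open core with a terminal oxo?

Make the range of candidates the center of the proposal. A symmetric closed reference alone makes any intense pre-edge look open, yet an asymmetric closed core with terminal hydroxide has a calculated area about four times as large, comparable to open cores. The factor comes from one high-spin model that other data exclude for this enzyme, so don't treat it as a measured benchmark.

1. Construct symmetric closed, asymmetric closed and open models within the protein, varying bridges and terminal protonation. Be sure to include the asymmetric hydroxide model. Add closed cores with one oxo and one carboxylate-oxygen bridge, which are also intense when they carry terminal hydroxide or oxo.

2. Compute TD-DFT pre-edges under one calibration against known complexes, allowing at least 10% area error. A gross mismatch counts against the individual model. If both topologies match, area cannot decide.

3. Test Fe–Fe distances against EXAFS. Expect roughly 2.8–3.0 Å for closed models and 3.2 Å or more for open ones, but recalculate these for your protein. Errors of about 0.2 Å make borderline distances weak evidence.

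4. Simulate Mössbauer spectra with each model's two isomer shifts, reliable to about 0.1 mm/s, and your experimental quadrupole splitting. Asymmetric closed cores have widely differing shifts, so one narrow doublet argues against them. Match its position too, because symmetric closed cores have equivalent irons and some open cores do not.

5. Examine pre-edge shape and intensity-weighted energy, expecting most candidates to have similar energies.

6. Check calculated vibrations and isotope shifts against the Raman spectra. They may prefer another candidate, and you should report that disagreement.

Commit to the model that best accounts for pre-edge, distance and Mössbauer results together. If you find high intensity, a long distance and similar irons, describe an open core as supported, though unproven.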